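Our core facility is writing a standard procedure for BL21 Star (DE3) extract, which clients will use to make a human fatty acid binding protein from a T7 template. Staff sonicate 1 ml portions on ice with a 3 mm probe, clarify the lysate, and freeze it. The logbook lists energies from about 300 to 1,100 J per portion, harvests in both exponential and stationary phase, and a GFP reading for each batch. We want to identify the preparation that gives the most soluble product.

Each yield reflects both how hard the cells were lysed and how the lysate was then handled. Near 540 J/ml, directly frozen extract performs well. Near 1,070 J/ml, activity falls, and a warm run-off incubation helps recover it. Testing run-off at one energy would conceal this reversal, so we will vary the factors together.

**Design.** We will cross 270, 540, and 1,070 J/ml with both harvest phases and with run-off or none, giving twelve extracts. These doses are provisional, because the optimum depends on the setup. All lysates will receive 3 mM DTT and a 10-minute spin at 12,000 × g and 4°C. Run-off adds one hour at 37°C and a repeat spin.

**Outcome.** We will measure soluble binding protein in triplicate after 20 hours at 30°C, since GFP may rank extracts differently.

**Analysis.** For each energy and phase, we will divide yield with run-off by yield without, expecting values above one at the highest dose. ANOVA will test the interaction between energy and run-off. Because existing evidence is narrow, we will confirm the winning combination in an independent preparation.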